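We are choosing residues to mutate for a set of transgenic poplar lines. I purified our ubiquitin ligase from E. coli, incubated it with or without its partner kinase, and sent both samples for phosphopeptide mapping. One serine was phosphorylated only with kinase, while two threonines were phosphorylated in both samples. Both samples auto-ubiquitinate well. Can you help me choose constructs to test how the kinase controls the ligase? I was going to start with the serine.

A list containing only that serine could omit the very sites that control activity. The threonines may have been phosphorylated in E. coli, leaving your kinase little to add and the ligase already active. Nobody knows how common this is, but you can check before committing to trees.

Reserve some untreated ligase. Incubate another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, alongside a mock without enzyme. Increase the dose until the signal on a phospho-specific blot bottoms out, then repurify to remove the phosphatase. Give the stripped ligase ATP and either active or kinase-dead partner for an hour at 30°C. Map sites in every sample and measure auto-ubiquitination with equal amounts of ligase.

Choose residues that lose phosphate with phosphatase and regain it only with active kinase, including either threonine if it qualifies. If activity falls and returns in step while the mock stays active, these are good regulatory candidates. Test their alanine substitutions in vitro first, then use the poplar lines to examine regulation in vivo.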